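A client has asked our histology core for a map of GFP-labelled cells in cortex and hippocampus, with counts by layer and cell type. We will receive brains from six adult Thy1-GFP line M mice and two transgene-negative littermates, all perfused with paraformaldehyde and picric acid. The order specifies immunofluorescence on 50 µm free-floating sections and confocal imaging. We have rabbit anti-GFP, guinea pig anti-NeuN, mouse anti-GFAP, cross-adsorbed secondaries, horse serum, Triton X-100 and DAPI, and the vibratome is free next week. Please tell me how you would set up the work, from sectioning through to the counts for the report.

Line M labels a sparse subset of neurons very brightly, so I expect mostly layer 5 and hippocampal pyramidal cells, plus dentate granule cells, with considerable variation between mice. Finding them should be easy, provided the processing does not distort the picture.

Picric acid helps fixation but also colours tissue, and the fixative may dim GFP or add background. I doubt that matters here, because ordinary washing removes most of the yellow, anti-GFP recovers weak signal, and the negative littermates show what background looks like. Triton extracts lipids as it opens the tissue, but fixed GFP should stay put, and 50 µm is a comfortable thickness for free-floating penetration. Horse serum adds immunoglobulin, though none of my primaries comes from horse, so cross-adsorbed secondaries should ignore it.

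The anti-mouse secondary will also recognise endogenous IgG. Perfusion should have removed most of that, and residual vascular staining is unlikely to resemble a GFP-filled soma. GFAP misses many cortical astrocytes, which would worry me if I were counting all glia, but I expect nearly every GFP cell to be NeuN-positive. Bright dendrites crossing another cell could mimic double labelling, which confocal stacks and a DAPI nucleus should resolve.

I will go ahead with the standard workflow next week, cutting coronal vibratome sections and taking every sixth from a random start. After washing, I will block in 5% horse serum with 0.3% Triton, incubate with the three primaries for two nights at 4°C, then add secondaries and DAPI, processing the negatives alongside. I will collect tiled stacks with sequential channels, draw layers from NeuN and DAPI, and count each GFP soma once by its nucleus. The report will give atlas-aligned maps and densities per mouse by region and layer, classed as NeuN-positive, GFAP-positive or neither.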